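An inducible degradation tag is meant to reveal a protein's job by removing it on command. In the parasite Toxoplasma, a fluorescent version on one kinase can impair gliding beforehand, probably through its bulk. Removal then changes nothing further, and the kinase looks unnecessary.

Fluorescent sensors are meant to report a binding protein's closure around its target. Yet placing two fluorescent proteins in its moving loops can work worse than attaching them to its ends, probably by disturbing folding or closure. Each tool can change the process it was built to examine.

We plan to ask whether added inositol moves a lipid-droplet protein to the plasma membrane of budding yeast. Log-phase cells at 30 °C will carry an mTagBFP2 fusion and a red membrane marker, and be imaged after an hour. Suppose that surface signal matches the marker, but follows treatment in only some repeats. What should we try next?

All those repeats would share one engineered molecule. Because an appendage can remove or add interactions, its behaviour can pass for the biology of its carrier. Our droplet protein occupies the position of the kinase or binding protein, and adjusting the inositol dose could mean weeks spent optimizing an effect of its tag.

Many mTagBFP2 fusions in budding yeast produce a spurious surface ring that varies between experiments. The marker confirms only its position. The cause is unknown, so we cannot assume that bulk is responsible, and relocating the tag would retain the suspect.

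Next, replace mTagBFP2 with GFP, leaving promoter, linker, terminus and copy number alone. Run both strains with and without inositol on at least three days, counting ringed cells separately for each day. Accept movement only if the GFP fusion also responds reproducibly.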